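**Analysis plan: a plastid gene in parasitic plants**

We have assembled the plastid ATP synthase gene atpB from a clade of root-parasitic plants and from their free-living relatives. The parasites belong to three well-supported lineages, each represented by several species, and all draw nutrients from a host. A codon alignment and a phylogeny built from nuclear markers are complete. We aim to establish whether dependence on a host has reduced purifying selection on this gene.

The usual first move is to label every parasite branch as test in RELAX and estimate one K from ω(test) = ω(reference)^K, where ω is dN/dS. We will treat that fit as provisional. A common way of life does not ensure common selection, and one lineage can produce significant intensification (K > 1) that conceals relaxation (K < 1) in another.

We will therefore also test each of the three lineages, internal branches included. The free-living plants will be the explicit reference every time, and the other two parasite lineages will stay unlabelled. P-values will receive a Holm correction.

If all estimates fall on the same side of 1, the combined fit will serve as the summary. If they do not, we will report each lineage, draw no conclusion about parasites overall, and repeat the combined fit without the lineage that appears to dominate.

Results will be checked against verified disabling mutations and branch-model dN/dS. Nonsignificant lineages will be described as unresolved, and relaxation alone will not be called gene loss.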